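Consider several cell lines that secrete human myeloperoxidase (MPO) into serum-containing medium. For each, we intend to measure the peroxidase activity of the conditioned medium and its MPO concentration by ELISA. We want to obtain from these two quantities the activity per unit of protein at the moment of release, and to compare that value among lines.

Let M be the amount of MPO in a sample and s its specific activity when secreted. If nothing happened after release, the activity would be s × M.

However, hydrogen peroxide in the medium inactivates MPO, and serum does not stop it. If a fraction f of the activity survives until harvest, the measured activity is A = f × s × M. The ELISA recognizes active and inactive molecules, so it still returns M. The measured ratio is therefore A/M = f × s.

For two lines, the quotient of these ratios is (f₁/f₂) × (s₁/s₂). Because f differs between lines, the first factor does not cancel, and it can reverse their order. Replication cannot separate f from s. We must bring f close to one, and the procedure follows from that need.

First, f falls during culture and cannot rise again by repair, so peroxide must be removed as it appears. Grow every line with catalase for 48 hours, providing fresh catalase-containing medium every 24 hours. This brings f near one for HL60 and MPO-expressing T47D cells. For an untested line, parallel cultures with and without catalase will show whether it helps.

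Second, add 50 nM catalase at harvest. This is insurance against further loss only.

Third, A must reflect MPO alone, yet catalase consumes the peroxide used to measure it. Capture MPO on high-binding plates coated with 2 µg/mL polyclonal anti-MPO, wash, and develop with TMB for 30–45 minutes.

Fourth, M must come from separate wells, as experience indicates that the activity reaction can destroy antigen. Calibrate A and M against purified MPO.

Finally, the derivation does not supply a dose, and the amount required is uncertain. Begin with 0.5 µM, raise it if A/M remains well below the purified enzyme's value, and take the protected A/M as your estimate of s.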